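A caliper reading of 100 mm³ on a mouse's cheek can correspond to almost no tumour, because the jaws also enclose muscle. Averaging more readings leaves the error intact, and the inflated baseline makes later growth look smaller.

Rehydration scores have a similar weakness. Subtracting urine from fluid intake treats stool water as retained, and because stool losses differ between drinks, the error need not cancel even within one person. Each figure includes an uninvited contribution that survives careful repetition. Please bear this in mind when booking with us.

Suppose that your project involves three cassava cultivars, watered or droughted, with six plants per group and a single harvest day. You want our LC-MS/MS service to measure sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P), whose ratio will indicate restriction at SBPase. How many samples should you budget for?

The budget depends on whether the whole peak represents the pool you mean, since anything extra raises the estimate. Photosynthetic SBP matches the tumour or the retained water. The counterpart of muscle and stool is signal that stays unlabelled in ¹³CO₂, about half the total in cassava. It probably comes from inactive SBP or an indistinguishable compound, and our standards correct neither. Restriction will be exaggerated, and whether drought or cultivar alters the bias is untested.

Budget to measure the labelling fraction in all six groups, on top of your 36 samples. We suggest five ¹³CO₂ exposures spanning ten seconds to sixty minutes, plus an unlabelled control, which adds 36 samples per replicate series. Maintain growth light and temperature, and freeze-clamp without shading. Request every isotopic form of the cycle intermediates, so that we can scale SBP and S7P by their plateau labelled fractions and return both raw and corrected ratios.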